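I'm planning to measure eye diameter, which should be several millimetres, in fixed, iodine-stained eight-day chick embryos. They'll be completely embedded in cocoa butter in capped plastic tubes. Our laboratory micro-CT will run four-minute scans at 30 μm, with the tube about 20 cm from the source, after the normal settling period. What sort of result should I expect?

Best answer. People usually bring up evaporation, but embedding and capping have dealt with that. Soft tissue in front of an X-ray source does also recall a subtler problem, which is that a sample warmed during imaging may change shape between views.

To matter, the warming has to distort it on the scale being measured. In long submicron scans close to the source, single-cell layers can smear or collapse, probably from radiant heat, and there you would wrap the tube in reflective Mylar. Your embryos are far away for only minutes, and even a shift of one cell's width would be smaller than your voxel.

Expect clear outlines of the eyes as prepared, against an even background, since crystalline cocoa butter looks smooth even at 0.5 μm. Mount the tubes firmly, let them settle, and scan as you planned.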